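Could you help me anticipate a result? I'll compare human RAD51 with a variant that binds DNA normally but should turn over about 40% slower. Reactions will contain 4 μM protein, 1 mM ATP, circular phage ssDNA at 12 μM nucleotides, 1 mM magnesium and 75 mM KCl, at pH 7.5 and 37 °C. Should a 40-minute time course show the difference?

Running out of ATP is no concern, since at roughly 0.3 per minute your protein will consume only about 5%.

A single fixed level of activator does make me pause, because an overdose can suppress the response it is supposed to drive. With RAD51, DNA in large excess can pull wild type down until it is indistinguishable from a slower variant. But that requires much more DNA than the protein can coat. Your 12 μM divided by 4 μM gives three nucleotides per protomer, where activity peaks under these conditions.

Expect roughly 45 μM phosphate from wild type and, if your estimate holds, about 27 μM from the variant. Run it as written and compare the slopes.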